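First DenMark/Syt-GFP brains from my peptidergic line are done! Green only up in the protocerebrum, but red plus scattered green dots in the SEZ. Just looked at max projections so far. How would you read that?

Nice! My first read is that the cells receive input in the SEZ and send output to the protocerebrum. DenMark marks the somatodendritic compartment, so green without red up top fits axon terminals. The green dots in the SEZ could be local release sites, as mixed input and output arbors are common in fly neurons. But this reporter can also give stray green there, possibly independent of Gal4, which could recur in every brain. To test your stock, cross it to w1118, then stain and image the progeny alongside your cross with identical settings.

Go through the SEZ in single slices next, because a max projection can superimpose things that are far apart in depth. Distinct puncta in swellings on red branches support local output if they clearly exceed the no-driver background. Dots in cell bodies or along the main neurite are more likely newly made protein, cargo in transit or overexpression spillover. Dots away from the red could be terminals of other cells in the driver or reporter leak.

Syt-GFP doesn't tell you specifically where the peptide is released, since dense-core vesicles can fuse outside classical synapses. If the SEZ output matters to your story, stain for the peptide or use UAS-ANF-GFP to locate those vesicles, and use Brp-short for active zones, checking each reporter without a driver.

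For now, I'd describe it as putative input in the SEZ and output in the protocerebrum, mentioning the SEZ dots but leaving them uninterpreted until you have the control. If the line labels several cell types, single-cell labeling with MCFO will show whether both arbors belong to the same neuron.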